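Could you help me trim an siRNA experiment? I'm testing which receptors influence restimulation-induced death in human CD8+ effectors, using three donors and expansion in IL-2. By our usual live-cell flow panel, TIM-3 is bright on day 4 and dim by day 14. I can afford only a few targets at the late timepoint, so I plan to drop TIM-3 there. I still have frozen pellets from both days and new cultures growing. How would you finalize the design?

Keep TIM-3 until you know its total level. Late effectors can store it internally, so your dim cells may contain more than your bright ones.

First, immunoblot whole-cell lysates from your pellets, comparing days within each donor at matched loading.

Next, split the new cultures at each harvest after CD8 and fixable viability staining. Surface-stain both portions for TIM-3, fix, permeabilize and serum-block them, then restain just one with the same conjugate. Titrate that second stain on negative cells and subtract identically processed fluorescence-minus-one backgrounds. Calculate day 14 over day 4 separately for the surface and total medians. This assay needs validating, so check it against your blot.

If total protein persists or rises, retain the late knockdown. Compare death after restimulation with a nontargeting control, and verify depletion by blot. Don't substitute a blocking antibody, which cannot reach the internal pool directly and could miss an effect that knockdown reveals. Evidence for this late activity is still thin, so let your own donors settle it.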